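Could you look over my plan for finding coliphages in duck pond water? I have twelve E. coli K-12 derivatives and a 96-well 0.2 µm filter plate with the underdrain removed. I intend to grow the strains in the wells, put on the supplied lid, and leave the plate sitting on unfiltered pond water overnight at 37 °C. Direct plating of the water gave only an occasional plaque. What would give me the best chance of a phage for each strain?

Replace the lid with adhesive PCR film. Loosely covered wells lose liquid even while touching the pond water, which lowers broth titres and can leave soft agar with no recoverable phage. Phages cross the membrane without evaporation pulling them, and E. coli supports enrichment under a seal.

1. Seed each strain near 10^5 CFU/mL in medium with 1 mM CaCl2. Use both broth and 0.5% agar wells, since agar helps some phages.
2. Press film firmly onto every rim, leaving no vents and keeping pressure off the membranes.
3. Rest the plate on the water in a lidded tray, and wrap the joint with Parafilm.
4. Shake gently for an hour, then incubate overnight at 37 °C.
5. Mix 100 µL of phage buffer into each agar well. Spin all enrichments through a fresh filter plate, underdrain intact, at 2,000 × g for 10 minutes, and assay for plaques.

Compare starting and final well volumes. If they have fallen, fix the seal and repeat before deciding that a strain has no phage in the pond.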